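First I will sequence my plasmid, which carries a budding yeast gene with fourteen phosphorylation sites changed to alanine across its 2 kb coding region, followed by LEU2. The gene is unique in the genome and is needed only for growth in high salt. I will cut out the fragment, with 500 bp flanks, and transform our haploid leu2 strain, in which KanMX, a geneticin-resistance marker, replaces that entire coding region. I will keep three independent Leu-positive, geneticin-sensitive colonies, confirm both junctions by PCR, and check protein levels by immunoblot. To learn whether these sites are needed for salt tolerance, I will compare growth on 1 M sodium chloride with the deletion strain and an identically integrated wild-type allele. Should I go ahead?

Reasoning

With fourteen changes spread over 2 kb, the natural worry is that recombination could bring in only some of them. That happens when the chromosome still carries the wild-type gene, allowing crossovers between the mutations. In your recipient, KanMX replaces the entire coding region, and there is no second copy elsewhere. The fragment must therefore recombine through its flanks, carrying all fourteen changes with it. Sequencing the plasmid establishes that they are present, and cutting the fragment out avoids introducing PCR errors.

A Leu-positive colony could also arise through repair of your leu2 allele, integration elsewhere or carryover of uncut plasmid. Each of those would leave KanMX in place, however, so the colony would still resist geneticin. In a haploid, loss of resistance together with both correct junctions is strong evidence of the intended replacement. Three independent colonies also make it unlikely that a stray mutation will mislead you.

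Selection for suppressors during construction is not a serious concern either. The gene is needed only in high salt, so a defective allele has no disadvantage on ordinary transformation plates. Placing LEU2 downstream might affect expression, and leucine prototrophy can affect growth, but your identically integrated wild-type allele shares both features. That makes it the decisive comparison, while the deletion shows what complete loss of function looks like.

Finally, fourteen substitutions could destabilize the protein, which your immunoblot would reveal as reduced abundance. If levels are normal and growth on salt is poor, you can conclude that these residues are collectively needed for salt tolerance, which is the question you are asking. If growth matches wild type while the deletion fails, they are dispensable under those conditions.

Yes, go ahead as planned. I am confident that this design will deliver the complete mutant allele and a fair test of its function, because the full deletion removes the route to partial incorporation and your controls already cover the other plausible sources of error.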